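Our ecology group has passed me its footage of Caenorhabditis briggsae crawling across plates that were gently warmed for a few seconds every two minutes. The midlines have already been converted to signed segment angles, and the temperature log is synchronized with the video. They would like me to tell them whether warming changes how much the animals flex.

Normally I'd total the absolute angles, but stronger turning can offset weaker undulation and leave that number unmoved. Analyses of side or phase won't necessarily rescue it.

Instead, I'll project each posture onto the top two principal components of pooled wild-type runs and turns. The reconstruction's summed absolute angles measure undulation, and the residual's measure turning. Each gets its own average around temperature peaks, taken only while animals advance. Since I'm borrowing this from C. elegans, I must first see that the reconstruction shows travelling waves and the residual grows on curved paths.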